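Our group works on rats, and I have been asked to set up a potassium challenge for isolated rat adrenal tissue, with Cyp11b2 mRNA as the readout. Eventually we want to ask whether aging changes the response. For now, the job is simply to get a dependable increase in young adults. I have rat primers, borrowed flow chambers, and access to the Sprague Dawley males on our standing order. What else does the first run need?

The standing order is the thing to change, because I need females in this pilot. In mouse fragments, going from 3 to 5 mM K+ for 90 minutes gives about twice the transcript in females and no measurable gain in males. Female rat adrenal cells also appear more sensitive to potassium. Starting with only males, I could spend weeks troubleshooting chambers that work.

Still, the mouse evidence is sparse, and I can't assume its numbers transfer to rats. Adenoma tissue from men can respond, so the rule isn't universal. I'll build the assay around females and evaluate a few males separately.

All will eat a potassium-deficient diet, below 0.02%, overnight. I'm borrowing that from the mouse procedure without knowing whether it is required. I'll quarter the glands, equilibrate them at 3 mM, and move one per rat to 5 mM for 90 minutes. Subtracting the unstimulated gland's reference-normalized Ct from the stimulated gland's gives ΔΔCt, and 2^(−ΔΔCt) gives fold induction. The aging work waits until that induction is reproducible.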